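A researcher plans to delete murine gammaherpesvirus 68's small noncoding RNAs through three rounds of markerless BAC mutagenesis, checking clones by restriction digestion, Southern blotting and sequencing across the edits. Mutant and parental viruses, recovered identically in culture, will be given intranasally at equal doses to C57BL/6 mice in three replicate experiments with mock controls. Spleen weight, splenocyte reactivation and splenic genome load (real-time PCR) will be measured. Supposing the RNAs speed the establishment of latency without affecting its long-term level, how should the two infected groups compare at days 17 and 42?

After intranasal inoculation, the virus replicates in the respiratory tract and then establishes latency in lymphoid tissue. Splenic latency and spleen enlargement peak at roughly two to three weeks, before contracting to a low, persistent level. Day 17 therefore samples establishment, while day 42 mainly samples maintenance.

If the RNAs speed establishment, the mutant should have produced fewer latently infected splenocytes by day 17. This lowers genome load and the number of reactivating cells per splenocyte, even if each infected cell reactivates normally. It should also provoke less lymphocyte expansion. By day 42, the mutant will have had time to reach the same long-term level.

Three rounds of mutagenesis could introduce an unintended change, but the digests, blots and sequencing make rearrangements or faulty edits unlikely. A distant point mutation would have to both arise and affect latency, and nothing here suggests one, so it does not alter the prediction.

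At day 17, mutant-infected mice should have lighter spleens, lower reactivation frequencies and lower genome loads than mice given parental virus. At day 42, the groups should be similar, with comparable genome loads, spleen weights approaching mock values and reactivation low or near the detection limit in both.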